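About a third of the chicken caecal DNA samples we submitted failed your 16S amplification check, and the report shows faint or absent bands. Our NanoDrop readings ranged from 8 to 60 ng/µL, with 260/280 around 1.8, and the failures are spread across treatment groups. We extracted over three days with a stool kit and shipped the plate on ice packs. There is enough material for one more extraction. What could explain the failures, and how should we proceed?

The likeliest cause is PCR inhibitors carried over from the caecal contents, which a 260/280 of 1.8 doesn't exclude. NanoDrop can also overestimate DNA, so some samples may have too little template.

Save your remaining material for now. Test a few failures undiluted, at 1:10 and at 1:50, alongside a passing sample, and measure them by Qubit. If dilution restores the band, use diluted DNA, adding BSA at 0.4 µg/µL or a bead cleanup if needed. If DNA is scarce, concentrate it.

Check whether failures cluster by extraction day, suggesting a washing problem, or at plate edges, suggesting evaporation or leakage.

Re-extract only persistent failures, using the same kit with about half the input, an extra wash and a dry spin to remove ethanol. Include a blank.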